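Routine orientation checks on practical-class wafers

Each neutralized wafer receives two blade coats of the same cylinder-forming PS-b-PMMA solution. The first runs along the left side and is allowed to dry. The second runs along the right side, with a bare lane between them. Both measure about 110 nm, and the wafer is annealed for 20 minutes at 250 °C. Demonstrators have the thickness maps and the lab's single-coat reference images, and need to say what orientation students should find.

These readings come from two passes over different areas of a wafer, so each describes a film deposited in one step. Successive passes need special interpretation when one coat lies on top of another that has survived recoating. Such layers apparently form domains before their shared boundary heals, and can keep an orientation unlike that of an equally thick single coat. Here the bare lane separates the coats, and the ordinary thickness comparison applies.

1. Read the thickness near the middle of each stripe, because edges are often uneven.
2. Select the single-coat reference nearest 110 nm. Match the polymer batch, substrate treatment and anneal, because each can affect orientation.
3. Give that reference orientation as the expectation for both stripes, since each is one layer between the substrate and the free surface.
4. Image both stripes in the normal way to catch coating faults. Include a cross-section if students will describe the full depth, because a top view shows only the surface.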